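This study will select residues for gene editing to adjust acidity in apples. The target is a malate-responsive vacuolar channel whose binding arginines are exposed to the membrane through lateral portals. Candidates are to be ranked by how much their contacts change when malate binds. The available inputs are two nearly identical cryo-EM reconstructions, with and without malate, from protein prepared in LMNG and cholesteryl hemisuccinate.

Ranking will await new data, because cholesteryl hemisuccinate can occupy malate sites with its succinate and may hold both samples lipid-plugged, hiding the relevant contacts. We will omit it from solubilization onward, keep other conditions fixed, and image with and without malate. All datasets will undergo equally thorough classification on the pore and portals without symmetry. Residues will be ranked by changes in side-chain, lipid and malate contacts. Since this artifact's evidence comes from one channel, candidates will require mutant patch-clamp confirmation. If omission changes nothing, we will pursue bilayers and voltage.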